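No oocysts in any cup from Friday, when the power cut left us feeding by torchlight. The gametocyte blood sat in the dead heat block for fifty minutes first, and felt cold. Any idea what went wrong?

The cold blood is almost certainly to blame. Cooling triggers gametocytes to activate, so over fifty minutes they would have formed gametes in the tube and been largely spent before the mosquitoes fed. Torchlight is unlikely to matter, since Anopheles feed happily in the dark.

Repeat with fresh gametocytes, keeping blood, tubes and feeders at 37 °C and feeding within about ten minutes of mixing. Check exflagellation on a drop just beforehand, and remove unfed females afterwards.

If that also fails, check whether the outage chilled the culture incubator, and start fresh cultures if it did. Look at Friday's insectary temperature log too, as overheating can kill early stages.

For the next power cut, keep a thermos of 37 °C water handy to hold the sealed tube.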